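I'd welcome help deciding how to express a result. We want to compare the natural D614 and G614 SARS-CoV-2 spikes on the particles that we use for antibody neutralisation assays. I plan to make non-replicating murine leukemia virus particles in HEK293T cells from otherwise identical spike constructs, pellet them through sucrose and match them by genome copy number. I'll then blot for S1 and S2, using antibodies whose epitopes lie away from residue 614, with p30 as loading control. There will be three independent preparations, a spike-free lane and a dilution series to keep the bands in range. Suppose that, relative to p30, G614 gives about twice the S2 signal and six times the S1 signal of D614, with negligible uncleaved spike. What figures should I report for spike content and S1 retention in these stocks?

Following spike from the cell to the blot, cleavage gives one S1 per S2. S2 stays anchored in the membrane, while shed S1 mostly remains above the sucrose. With negligible uncleaved protein, S2 therefore measures incorporated spike, including spent spikes, and S1:S2 measures retention. Each antibody's efficiency cancels when you compare variants.

Spike-bearing vesicles could also reach the pellet, and your spike-free lane would not reveal them. They would need to contribute a large and unequal share to change the ratios much, which is unlikely to dominate in matched preparations.

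Murine leukemia virus also assembles differently from coronavirus, so authentic virions could give different figures. That does not affect your question, because these particles are the ones your assays use.

Report that G614 has about twofold the spike content (S2/p30), sixfold the particle-associated S1 (S1/p30) and threefold the relative S1 retention (6 ÷ 2) of D614. Calculate these for each preparation and give the geometric mean and spread, specifying pelleted MLV pseudotypes. Don't add the S1 and S2 signals or quote an absolute percentage retained, since the antibodies are not calibrated against each other.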